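A short DNA repeat, placed alone before a reporter gene, is enough for the cancer protein EWS/FLI to switch it on. Yet a mutant that nearly fails there works on the complete promoter, possibly helped by adjacent factors. A stripped-down target can thus satisfy the positive control while missing a molecule that needs more context.

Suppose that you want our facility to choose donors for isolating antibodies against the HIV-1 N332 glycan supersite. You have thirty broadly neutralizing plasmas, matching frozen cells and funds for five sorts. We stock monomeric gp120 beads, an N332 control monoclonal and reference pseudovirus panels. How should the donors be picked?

A bead screen would present one piece of the viral spike, and pieces can lack the contacts or shape that some binders require. The gp120 corresponds to the lone repeat, and our monoclonal to the protein that works there anyway. Your donors' antibodies may resemble the mutant, perhaps preferring trimers or virus-borne glycans. You could reject suitable donors with every control looking perfect.

Do not drop anyone because gp120 removes little neutralization, as this leaves N332 dependence open. Up to about half of such responses may be missed, although experience differs among laboratories. Request our single and double supersite glycan knockouts for all thirty plasmas, with adsorption alongside to check agreement in your cohort. Shortlist donors whose titers drop in more than three backgrounds, ideally across subtypes, and rank them by median loss and the fraction of viruses affected.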